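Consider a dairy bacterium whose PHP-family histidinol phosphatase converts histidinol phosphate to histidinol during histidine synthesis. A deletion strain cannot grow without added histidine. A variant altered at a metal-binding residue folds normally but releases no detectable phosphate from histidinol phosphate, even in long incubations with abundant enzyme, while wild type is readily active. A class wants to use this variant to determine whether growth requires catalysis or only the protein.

A mutant's inactivity is established only for the substrate on which it was measured. This causes trouble when pNPP or a peptide stands in for a phosphorylated protein, since a weakened PHP enzyme may still act on its real partner. Here the assay used histidinol phosphate, the physiological substrate, and allowed ample opportunity for slow turnover. Standard complementation is therefore appropriate.

Introduce the wild-type gene, the variant, and empty vector separately into the deletion strain, using the same vector and promoter. Grow independent transformants with histidine, then wash the cells to prevent carryover. Inoculate defined medium with and without histidine at equal starting densities, and follow growth. Confirm by immunoblot that the two proteins accumulate to similar levels.

All strains should grow with the supplement. Without it, the wild-type gene should restore growth and empty vector should not. If the variant behaves like empty vector despite normal abundance, conclude that growth very probably requires catalysis. No additional substrate assay is needed to support that reading.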